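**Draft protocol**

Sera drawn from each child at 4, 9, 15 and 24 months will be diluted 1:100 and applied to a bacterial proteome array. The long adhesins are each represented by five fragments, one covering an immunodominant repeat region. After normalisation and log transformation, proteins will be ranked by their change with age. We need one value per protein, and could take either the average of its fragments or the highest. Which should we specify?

**Comments**

The two options part company when one component sits well above its companions. A maximum follows that component alone, and if it has no room left to grow, growth elsewhere goes unrecorded.

The repeat region could be such a component, levelling off early or saturating the assay. If it holds still while the other four fragments each gain one log unit without overtaking it, the highest value changes by zero and the average by 0.8. An adhesin with a developing response would sink in your ranking. On the other hand, if only one fragment responds, averaging shows just a fifth of its rise. Immunodominance alone doesn't tell you which case you have, and neither does finding the same winner at each age, so write in the following.

1. Calculate Pearson correlations across the four ages for every fragment pair within each child, and average over pairs and children.
2. Flag bright proteins that correlate no better than unreactive ones. Plot their fragments by age and examine the raw intensities.
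3. Where a flat, dominant fragment accompanies changing ones, specify the average of all five log signals at every age. Keep the repeat region in, since it may carry the strongest real response.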